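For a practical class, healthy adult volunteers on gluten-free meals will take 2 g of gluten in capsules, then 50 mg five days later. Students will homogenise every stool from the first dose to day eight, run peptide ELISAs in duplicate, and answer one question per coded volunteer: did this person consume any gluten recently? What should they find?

You needn't fear that 50 mg is too little to see, because everyone also takes an easily detected 2 g. Closely spaced inputs do raise another issue, as a stop-and-start signal from the first can be mistaken for the second. With gluten, a gram dose can reappear after negative days, a week or more on, looking just like a small new one.

That causes an error only when someone assigns the positive to a particular dose. Your students are asking whether there was any exposure, and peptides from either dose answer that correctly. Expect a yes for all or nearly all volunteers, with some negative stools among the positives. Keep your schedule, and count any valid positive as recent exposure.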